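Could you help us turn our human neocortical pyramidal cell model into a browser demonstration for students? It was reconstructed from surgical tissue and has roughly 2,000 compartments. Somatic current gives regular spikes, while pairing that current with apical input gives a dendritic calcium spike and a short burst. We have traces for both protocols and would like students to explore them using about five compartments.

Plan around keeping the two spike initiation sites apart. Simply pooling branches makes the dendrite too short, even with its area corrected. Purkinje models lose tonic firing that way, but yours may lose its bursts, and more load or calcium conductance may not recover them.

First, carry over the soma and pool the dendrites into a three-cylinder chain, taking each radius as √(Σrᵢ²) and each length as Σ(lᵢrᵢ)/Σrᵢ. Next, bridge soma and chain with a thin cable several hundred micrometers long that has the dendrites' active and passive properties. Then scale dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by detailed dendritic area divided by simplified dendritic area.

Most importantly, vary the bridge's length at your own axial resistivity, updating the scaling, until both protocols match at soma and dendrite. Don't keep extending it just because bursts are absent, since an overlong cable loses them too.

The design comes from hand-tuned Purkinje work and may not transfer to human cortex. Check every input that students can select against the detailed cell.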